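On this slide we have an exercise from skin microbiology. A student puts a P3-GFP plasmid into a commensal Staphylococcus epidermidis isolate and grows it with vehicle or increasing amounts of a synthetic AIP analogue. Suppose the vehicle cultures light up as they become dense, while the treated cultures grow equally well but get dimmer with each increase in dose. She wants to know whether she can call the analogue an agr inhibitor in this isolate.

Yes, she can. You would hesitate if the receptor had been transplanted into Bacillus subtilis, where some native inhibitors activate and the response can be compressed. But look at her cells. They are S. epidermidis, signalling through their own receptor with their own peptide, so there is no change of host to account for.

She should subtract blanks, divide fluorescence by optical density, express each value relative to vehicle and fit an IC50. The signal falls with dose while growth holds steady, and we read that as inhibition.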